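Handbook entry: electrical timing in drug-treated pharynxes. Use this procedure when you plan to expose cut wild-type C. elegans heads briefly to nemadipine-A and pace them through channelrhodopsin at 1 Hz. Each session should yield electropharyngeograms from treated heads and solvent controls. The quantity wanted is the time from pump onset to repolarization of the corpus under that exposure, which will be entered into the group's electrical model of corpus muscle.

Score these recordings from E to R in the standard way.

Extra scoring is needed when the question concerns the whole contraction. Nemadipine-A lengthens filmed contractions in paced wild-type worms, yet E-to-R in briefly treated heads can appear unchanged. Labs differ on this, so people asking that question should check their own traces using the later r spike, or film the grinder. Our model needs the time of corpus repolarization at this exposure, and that is exactly what R marks.

1. Interleave treated and control heads, and match their solvent and time in the bath. This keeps preparation differences from looking like drug effects.

2. Record the concentration and exposure time with each file. The model value will apply to those conditions.

3. Deliver blue pulses at 1 Hz, choosing either 10 or 35 ms for the entire series. Pump duration depends on pacing, so every head needs the same stimulus.

4. Discard the first five pumps. This leaves out the period when the head is settling into the imposed rhythm.

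5. Have a colleague code the filenames. Blinding keeps expectations from influencing borderline marks.

6. Mark E and R on each remaining pump, and subtract the first time from the second. Inspect any automated marks, since a misplaced peak gives a wrong interval. There is no need to mark r, which belongs to the terminal bulb.

7. Average the intervals within each head, and compare groups with a two-sided test on those averages. The animal is the independent unit.

8. Calculate each group's mean and confidence interval. The model needs the uncertainty as well as the estimate, even when the groups look alike.

9. Label the values as onset to corpus repolarization, so that later users know what was timed, and enter them into the model.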